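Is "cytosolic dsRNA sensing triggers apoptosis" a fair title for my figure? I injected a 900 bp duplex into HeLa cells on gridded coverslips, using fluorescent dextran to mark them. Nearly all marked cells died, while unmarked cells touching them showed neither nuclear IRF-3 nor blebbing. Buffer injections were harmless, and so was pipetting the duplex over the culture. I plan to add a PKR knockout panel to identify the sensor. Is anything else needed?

Add TRIF loss and an endosomal acidification block, and test the two pathways in combination. Meanwhile, use the title "Cytoplasmic delivery of dsRNA induces apoptosis".

Your unmarked cells suggest that nothing leaked, but cannot report on endosomes within the marked ones. The bath control also misses something. Endosomal signalling hardly kills HeLa until PKR shuts down translation and the caspase 8 inhibitor cFLIP runs out.

Film injected wild-type cells beside PKR, TRIF and double knockouts over hours 3 to 24. TRIF loss should rescue partly, and double loss completely. Also inject after separate six-hour pretreatments with chloroquine (20 µM) and ammonium chloride (20 mM), checking that G3BP1/TIAR granules persist.

The decisive experiment uses PKR knockouts carrying gyrase B–PKR. Switch on the kinase with 10 nM coumermycin, stimulate endosomes with 5 µg/ml poly I:C in the medium, or do both. Multiply the surviving fractions from the single treatments. Lower survival than this with both suggests cooperation, which should require TRIF.

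The RNA's route into endosomes is unresolved, and naming TLR3 calls for its own knockout.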